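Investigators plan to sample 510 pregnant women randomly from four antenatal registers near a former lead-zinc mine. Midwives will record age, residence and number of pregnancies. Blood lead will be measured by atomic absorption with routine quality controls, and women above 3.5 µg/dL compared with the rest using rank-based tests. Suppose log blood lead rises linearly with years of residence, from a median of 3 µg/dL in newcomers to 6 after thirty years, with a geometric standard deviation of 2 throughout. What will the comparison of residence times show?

Women above 3.5 µg/dL will have lived in the area longer, typically by several years, and the rank test should be clearly significant, although the groups' residence times will overlap widely.

A geometric standard deviation of 2 means that the doubling over thirty years equals one standard deviation on the log scale. The proportion above the cutoff therefore rises from about 41% of newcomers to 61% at fifteen years and 78% at thirty.

Splitting a continuous measurement discards information, which could hide the trend if one group were tiny or the sample small. Here the cutoff lies near the middle of the distribution, giving roughly 300 women above it and 200 below. If residence is spread fairly evenly over thirty years, the groups' means will differ by roughly four years, with a standard error of about 0.8 years. A rank test will detect that comfortably, and would probably do so even with a somewhat narrower spread. The comparison will correctly associate longer residence with higher blood lead.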